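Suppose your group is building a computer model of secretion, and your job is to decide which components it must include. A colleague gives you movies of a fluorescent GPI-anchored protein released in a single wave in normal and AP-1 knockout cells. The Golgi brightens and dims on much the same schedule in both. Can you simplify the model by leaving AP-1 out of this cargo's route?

You cannot tell yet, because dimming records departure by any route. When AP-1 is missing, cargo can escape along microtubules in tubules that appear to skip sorting.

So close that exit. Give both lines 10 µM nocodazole from four hours before release onward, keeping untreated partners. Compare the knockout-to-control ratio of exit times in each condition. If it grows with nocodazole, keep AP-1 and consider a bypass, but don't use drug-treated rates as physiological parameters. Then inspect the untreated knockouts. Tubules carrying normally separated cargoes together suggest that sorting has failed.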